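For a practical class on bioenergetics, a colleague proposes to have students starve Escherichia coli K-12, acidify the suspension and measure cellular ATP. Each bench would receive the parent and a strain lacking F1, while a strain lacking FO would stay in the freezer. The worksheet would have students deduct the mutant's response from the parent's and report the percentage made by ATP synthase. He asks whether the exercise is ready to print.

Deducting a catalytic mutant is the customary correction, but it assumes that the mutant's other ways of making ATP work normally. Starved Zymomonas mobilis ZM4 shows why that needs checking. Its F1 deletion gains no ATP after acid, yet also gives only a weak fold increase with glucose, a source of ATP that bypasses the synthase. Its FO deletion responds to glucose and acid alike, so the two supposed blanks would give different answers. Whether K-12 shares this pattern isn't established, and the class should examine its own strains.

He should thaw the FO mutant and have each bench starve all three strains identically. Students should then give one portion of each acid and another glucose, and tabulate absolute ATP per biomass before and after. If a mutant gains less on glucose and finishes below the parent, they should flag it as an impaired blank. Matching the parent would not prove it a valid one.

Before printing, he should replace the subtraction and percentage with side-by-side plots, and have students describe any acid response lost with F1 as consistent with synthase activity.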